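A hasty reader, seeing a protein collect in the Golgi after long bafilomycin treatment, would decide that it never travels to lysosomes. The drug is meant to stop lysosomal digestion, but the pump it inhibits also acidifies the Golgi, probably stalling departure. A protein that normally reaches lysosomes can thus seem not to.

Whenever two processes share machinery and shape one measurement, blocking "one" reports on both.

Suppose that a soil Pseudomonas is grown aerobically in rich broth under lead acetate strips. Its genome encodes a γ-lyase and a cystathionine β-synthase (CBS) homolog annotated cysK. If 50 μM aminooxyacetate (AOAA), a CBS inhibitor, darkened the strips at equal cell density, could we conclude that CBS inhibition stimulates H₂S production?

The shared machinery here is a cofactor, pyridoxal phosphate, which AOAA attacks and the cysteine synthase CysK also needs. CysK corresponds to the overlooked Golgi, and its job is to consume sulfide. Slower removal would darken a strip just as faster production would, so we could be inventing a stimulus, and a CBS too.

In Shewanella oneidensis, this dose raises H₂S even in rich medium, most likely by inhibiting CysK, and deleting cysK raises it too. Pseudomonas needs its own test. Compare the parent, a cysK deletion and a complemented strain, each with and without AOAA, using methylene blue and normalizing to density. If the drug is closing this sink, deletion should raise H₂S, complementation should reverse the rise, and AOAA should add little in the mutant.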